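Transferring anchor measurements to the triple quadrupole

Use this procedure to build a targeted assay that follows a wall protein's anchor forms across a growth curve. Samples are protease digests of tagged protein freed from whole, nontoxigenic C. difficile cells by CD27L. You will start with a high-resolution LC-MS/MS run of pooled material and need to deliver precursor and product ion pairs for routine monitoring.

1. Search the pooled run for stems with and without L-Ala. Despite CD27L's amidase annotation, whole-cell products can begin at D-Glu, making predicted precursors 71.037 Da too heavy per stem.

2. Prioritize additions of 372.164, 301.127, 358.149 and 673.292 Da to the peptide ending at the sorting-motif threonine, because these cover the likely trimmed monomers and dimer.

3. Resolve the 372.164 Da form before choosing products. It probably ends in D-Ala, but shares its formula with the tripeptide beginning at L-Ala. Transitions designed for the wrong isomer could make an abundant anchor look scarce.

4. Select several concordant fragments that the protein's residues cannot mimic. Losses of 129.043 and 89.048 Da, with y ions shifted by 243.122 Da, indicate Glu first and Ala last. Divide mass differences by the ion's charge when setting m/z values.

5. Retain transitions for losses of 71.037 and 200.080 Da to detect untrimmed tripeptide, because evidence for trimming covers only one protein and strain.

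6. Recheck full fragment spectra from early and late samples, since cellular hydrolases may contribute and can vary with growth.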